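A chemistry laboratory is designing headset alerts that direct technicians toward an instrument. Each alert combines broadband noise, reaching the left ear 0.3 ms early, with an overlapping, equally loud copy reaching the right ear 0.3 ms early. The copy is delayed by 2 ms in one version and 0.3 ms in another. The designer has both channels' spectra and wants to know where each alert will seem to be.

1. Why does the usual reliance on 500–750 Hz levels fail at 2 ms?

That band points right, but the full spectrum shows alternating level differences with little net pull. Predict left, the lead.

2. How can the overlap favor left when long-term phase is neutral?

Momentary timing favors the lead during rising within-band envelopes, which listeners may emphasize.

3. What changes at 0.3 ms?

Delay now equals the interaural time difference, so level differences all favor the lag. Predict right, and audition both versions, since these settings extend beyond the evidence.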